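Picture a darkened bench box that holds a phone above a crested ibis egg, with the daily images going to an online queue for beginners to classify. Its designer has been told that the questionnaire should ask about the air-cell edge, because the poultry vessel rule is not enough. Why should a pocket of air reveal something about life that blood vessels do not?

The pattern is clear, although its cause is unsettled. In such images a sharp edge strongly favors life, and a blurred one in an older egg favors death or infertility. Two possible explanations follow from how a picture forms.

First, light must cross the shell, and pigment reduces transmission. Dark spots and limited image quality may conceal fine vessels while a broad boundary stays readable. This argues for scoring large features too: the blunt-end edge and the sharp-end shadow, which favors life when distinct and uniformly dark.

Second, each picture samples one moment of development. The edge sharpens through Days 7–12, whereas vessels show around Days 13–20 and then fade. An absent feature is therefore informative only when that feature is due. Blurring may itself come from decay, in which case a fresh death could still look sharp, which argues for repeated pictures.

Both routes lead to one design. Display the egg's age, ask about edge, shadow and vessels each day, disregard blur through Day 12, and send suspected deaths for recandling before disposal.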